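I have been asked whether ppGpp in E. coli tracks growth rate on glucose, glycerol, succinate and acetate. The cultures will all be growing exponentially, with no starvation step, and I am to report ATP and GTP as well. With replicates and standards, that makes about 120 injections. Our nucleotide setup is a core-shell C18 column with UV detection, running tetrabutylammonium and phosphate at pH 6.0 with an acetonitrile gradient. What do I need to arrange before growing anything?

The usual approach is to read everything from one chromatogram and change columns when peaks deform, but that would cost me columns and still miss my main measurement. With these extracts and eluents, ppGpp splits after 30–50 runs on at least one core-shell C18 type, although that column reportedly lasts about 250.

Washing with 50 mM EDTA at pH 8.0 restores the shape. I will confirm that our column tolerates that pH and flush with mostly water before and after, because EDTA can precipitate in acetonitrile. Every 20–25 injections is my starting guess, checked with a freshly thawed standard every tenth injection.

The bigger issue is that my cells will contain basal ppGpp, which UV typically cannot detect even on washed C18. It needs a separate strong anion-exchange run (5 µm, 4.6 × 150 mm), isocratic in 0.36 M NH4H2PO4 at pH 3.4 with 2.5% acetonitrile, at 1.5 mL/min, 26 °C and 252 nm.

I will harvest about 5 OD600 units per sample for that run and take only ATP and GTP from C18.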